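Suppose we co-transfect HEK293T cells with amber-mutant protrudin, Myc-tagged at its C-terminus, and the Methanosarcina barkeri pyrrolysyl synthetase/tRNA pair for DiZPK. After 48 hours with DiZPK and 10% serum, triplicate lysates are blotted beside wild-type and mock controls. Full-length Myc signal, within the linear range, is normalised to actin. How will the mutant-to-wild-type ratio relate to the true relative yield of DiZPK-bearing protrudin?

A C-terminal Myc tag is made only when translation reaches the end of the protein, so chains terminating at the amber codon are invisible. Full-length mutant and wild type carry the same epitope and differ by one residue, so transfer and antibody binding should cancel in the ratio. Any loss through inefficient suppression, message decay or faster protein turnover is part of the true yield.

What does not cancel is full-length mutant containing a natural amino acid, inserted through near-cognate readthrough or mischarging of the suppressor tRNA. The blot cannot distinguish this from DiZPK-bearing protein, and neither wild type nor mock measures it. To change the interpretation, however, it would have to approach the level of genuine incorporation. Natural amber readthrough is usually around a percent or less, and the pyrrolysyl pair is substantially orthogonal in mammalian cells, whereas working suppression gives very roughly 10 to 40 percent of wild type. For illustration, a ratio of 0.20 that included 0.005 of background would represent a true yield of 0.195. Background would matter mainly if the measured ratio were only a few percent.

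Actin also corrects only for loading, so differences in plasmid delivery remain. If wild type received more protrudin plasmid, or was spared the burden of the synthetase/tRNA plasmid, the ratio would understate yield under equivalent conditions. Nothing here indicates such a mismatch, and with matched DNA mixtures in readily transfected HEK293T cells, delivery should mostly add scatter.

The normalised ratio should therefore track the true relative yield of DiZPK-bearing protrudin reasonably closely, with a slight upward bias from readthrough. It describes protein accumulated at 48 hours, which need not equal suppression efficiency per ribosome. A mutant-plus-pair lane without DiZPK would put an approximate ceiling on the bias and should be faint or blank.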